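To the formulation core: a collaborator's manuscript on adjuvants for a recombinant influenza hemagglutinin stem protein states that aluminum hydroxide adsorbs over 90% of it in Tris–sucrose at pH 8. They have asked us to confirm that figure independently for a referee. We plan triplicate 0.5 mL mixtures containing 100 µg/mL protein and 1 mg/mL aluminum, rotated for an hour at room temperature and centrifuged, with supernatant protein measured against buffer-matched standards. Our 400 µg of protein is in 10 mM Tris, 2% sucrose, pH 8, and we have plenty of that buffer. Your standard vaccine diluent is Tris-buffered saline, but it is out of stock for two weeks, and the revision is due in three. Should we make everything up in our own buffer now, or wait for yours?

The figure to be confirmed is adsorption in Tris and sucrose at pH 8, which is the buffer already in hand. Saline would add a variable, because salt screens electrostatic attraction and can change adsorption. A different result in the standard diluent would therefore neither confirm nor refute the manuscript.

Nothing in the available buffer is a serious obstacle. Aluminum hydroxide typically has a point of zero charge near 11, so it remains positive at pH 8. Phosphate would compete for its surface, but none is listed. Sucrose at 2% adds too little density or viscosity to prevent pelleting, and tonicity is irrelevant to a binding measurement. Tris and sucrose can affect some protein assays, but the buffer-matched standards account for that.

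Material is also sufficient. Each mixture takes 50 µg, so the triplicates use 150 µg and leave 250 µg. At 90% adsorption the supernatant would contain 10 µg/mL, within the typical range of a microscale protein assay. The remaining ambiguity is inherent in measuring depletion, since protein lost to tube walls or pelleted as aggregate would be scored as adsorbed. Nothing suggests that such loss is large here, but it is cheap to exclude for a referee.

Make everything up in the existing Tris and sucrose buffer now, carrying one 50 µg tube without adjuvant through the same rotation and spin. That leaves enough protein for a full repeat. Confidence is high that this is the right test of the claim and that waiting would gain nothing.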